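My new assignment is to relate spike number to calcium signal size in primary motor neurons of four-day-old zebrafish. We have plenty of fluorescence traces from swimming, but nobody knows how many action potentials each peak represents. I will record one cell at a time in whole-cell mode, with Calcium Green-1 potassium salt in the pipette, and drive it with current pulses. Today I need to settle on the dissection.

Most people would start by removing the muscle over a segment or two of cord, and I think that is right. I would hesitate if I were labeling a population by bathing it in AM dye. Selectivity then seems to depend on uptake through axons in the muscle, so I would take off only the skin and incubate for an hour. But my indicator goes through the pipette into a single cell that I choose, and that pipette has to reach the soma.

I'll anesthetize, pin, skin and paralyze the larva, then clear a small window of muscle. I'll approach with modest pressure to limit dye spill, break in and wait for resting fluorescence to settle. The soma's size and position, together with a filled axon leaving the cord, will establish its identity.

Then I'll evoke known numbers of spikes and plot background-corrected ΔF/F against the count, watching access resistance throughout. Indicator concentration affects the response, so I'll hold it constant and be cautious about applying the curve to our older traces.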